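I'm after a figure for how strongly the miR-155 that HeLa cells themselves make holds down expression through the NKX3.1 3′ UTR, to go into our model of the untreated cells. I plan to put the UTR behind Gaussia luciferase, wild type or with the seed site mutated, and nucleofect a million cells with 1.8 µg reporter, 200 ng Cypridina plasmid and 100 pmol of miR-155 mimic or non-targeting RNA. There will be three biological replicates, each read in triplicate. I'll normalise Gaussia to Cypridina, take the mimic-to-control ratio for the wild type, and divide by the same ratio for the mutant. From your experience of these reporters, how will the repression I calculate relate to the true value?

The mutant ratio should remove effects unrelated to the seed site, so my question is what dose you're measuring. A hundred picomoles across a million cells is roughly 60 million copies offered per cell. Even if only a thousandth ends up active, that's tens of thousands, whereas HeLa's own miR-155 is probably far less abundant. The mimic could therefore strongly repress a site that is normally barely occupied.

Also, endogenous miR-155 is already acting in your non-targeting control, so the repression you want is in the baseline you divide out. What remains is the extra repression from added mimic, and replicates won't fix that.

Instead, compare wild type with mutant without mimic, using as little reporter as you can read reliably so that it doesn't soak up the miRNA. Then check that a miR-155 inhibitor, against a control inhibitor, raises the wild type selectively. That relief is the figure for your model, and it may be small.

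Your planned calculation will probably overstate native repression substantially, and you can't convert it into the true value.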